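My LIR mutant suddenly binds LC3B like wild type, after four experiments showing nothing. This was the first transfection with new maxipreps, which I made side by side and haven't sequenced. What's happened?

Most likely your mutant maxiprep contains wild-type plasmid, through either a swap or cross-contamination. I'd trust the four earlier experiments for now. In order of likelihood:

1. The tubes or cultures were swapped. If the new "wild type" failed to bind, this is almost certainly it, and you can relabel after sequencing.
2. Both preps are wild type, or the mutant is mixed. This moves to first place if both bound. Retransform from verified mutant DNA and prepare it from a single colony.
3. Samples were mixed up during transfection or loading. If the DNA is correct, a repeat should resolve it.
4. The new prep expresses much more protein, raising background binding. Check the inputs and negative control, then reduce the DNA to match expression.

Send both preps for sequencing today. Whole-plasmid sequencing confirms identity, but also inspect the raw reads or a Sanger trace at the LIR, because a consensus can hide a mixture.

Meanwhile, transfect old and new mutant DNA alongside wild type. If only the new mutant prep binds at equal expression, discard it. If the old tube looks empty, rinsing it with 10 µl of water usually recovers enough to transform, which is safer than returning to a possibly mislabelled glycerol stock.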